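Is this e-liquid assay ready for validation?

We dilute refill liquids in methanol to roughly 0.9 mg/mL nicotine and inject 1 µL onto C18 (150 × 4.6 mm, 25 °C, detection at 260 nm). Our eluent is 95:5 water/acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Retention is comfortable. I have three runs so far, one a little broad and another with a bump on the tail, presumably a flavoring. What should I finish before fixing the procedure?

Most people would adjust the acetonitrile to resolve the bump and ignore the diluent, since 1 µL is less than a thousandth of the void volume. That volume rule is unreliable here. Nicotine is retained by the chaotropic anion PF₆⁻, and when the anion is dilute, even your tiny methanolic injection can give misshapen peaks that differ from run to run. The first two steps matter most.

1. Put 20 mM ammonium hexafluorophosphate in the aqueous component, keeping 5% acetonitrile and 0.1% formic acid throughout. Expect a retention factor of roughly 6, calculated from the retention and void times as k = (tR − t0)/t0. Tetrafluoroborate retains much less and can cause fronting.
2. Prepare both liquids and calibrants in mobile phase, particularly if you ever inject more.
3. If you are tied to methanol and low salt, reduce the injection to 0.5 µL.
4. Shorten runs with more acetonitrile or a warmer column before saving on salt. Log k drops about linearly with organic fraction. For salt concentration C, fit k = a + b ln C within 5–40 mM, remembering that good retention does not ensure stable shape.
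5. Overlay about six injections with your actual diluent, volume and top concentration. Inspect shoulders, widths and tailing, because areas alone can hide the problem.
6. If shapes still wander, compare methanol with mobile phase at equal load. Then change the volume at constant nicotine mass. Dependence on diluent or volume implicates the solvent, while distortion that follows mass suggests overload.
7. Compare the bump's UV spectrum with the main peak's before labeling it a flavoring. Nicotine itself may give a second peak.

The cause remains unsettled, the guidance rests on limited experience with one column brand, and the threshold between 5 and 20 mM is unknown, so let your overlay decide. If you later need mass spectrometry, drop hexafluorophosphate and consider HILIC with ammonium formate.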